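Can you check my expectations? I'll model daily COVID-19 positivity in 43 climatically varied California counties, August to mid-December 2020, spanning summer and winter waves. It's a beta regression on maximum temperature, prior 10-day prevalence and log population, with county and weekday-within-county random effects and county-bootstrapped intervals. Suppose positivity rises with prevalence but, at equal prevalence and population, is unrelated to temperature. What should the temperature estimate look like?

Infections become tests, tests become reported positives, and those positives supply both daily positivity and the prevalence estimate for later days. Temperature may travel with prevalence through the seasons, producing a crude association, but the regression assigns that shared part to prevalence. Having hot and cool counties and both summer and winter waves provides temperature variation at similar prevalence, so the two terms should be separable.

Some infections are left behind through missed testing and reporting delay. Temperature could pick up that remainder if it tracked the shortfall, but this would mean that positivity depended on temperature at equal prior prevalence, contrary to the supposition. A badly misfitted prevalence curve could also leak into the temperature term, though both waves limit the alignment and a residual plot would reveal substantial curvature.

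Finally, successive days carry overlapping information. Resampling whole counties preserves that dependence. Shocks shared across counties could leave the intervals somewhat narrow, but would not by themselves set a direction for the estimate.

The temperature coefficient should therefore be near zero, with an odds ratio near 1 and a bootstrap interval that usually includes no effect. The prevalence coefficient should be positive, even if a raw plot makes temperature look influential.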